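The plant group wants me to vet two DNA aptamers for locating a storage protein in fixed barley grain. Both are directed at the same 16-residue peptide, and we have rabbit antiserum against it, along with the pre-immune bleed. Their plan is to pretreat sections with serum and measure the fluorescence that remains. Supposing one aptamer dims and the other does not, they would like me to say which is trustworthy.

I will keep both and test whether the undimmed aptamer binds peptide that the antibodies are already holding. Polyclonal serum can hide one site and leave another available on a peptide of this size, so choosing by dimming alone could waste a real binder. I know of this escape with a PTEN peptide, rabbit antiserum and fixed mouse cerebellum. For barley, that gives me a reason to check.

1. I will capture antibodies from the blocking serum on protein A beads, prepare pre-immune beads in parallel, and wash both.
2. I will split each batch, incubate one half with 3 µM peptide and the other without for an hour, and wash three times.
3. I will add 1 µM aptamer for an hour. The aptamer that dims goes into separate tubes as my negative control.
4. After three further washes, I will elute with 0.15 M NaOH and neutralise with equimolar HCl.
5. I will quantify replicates by real-time PCR against a standard curve, then divide copies with peptide by copies without.

What matters most is that enrichment requires both the peptide and the immune antibodies. An open site can give around 20-fold, though I will not treat that as a pass mark, and the blocked control should sit near background. If nothing is enriched, I will confirm peptide capture and report specificity as unresolved.

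Then I need evidence from the grain itself. I will pre-incubate 250 nM aptamer with 12.5 µM recombinant protein and leave the protein present during staining. That signal should weaken, while an unrelated aptamer's should not. I will also do an aptamer pull-down from grain homogenate and blot for the storage protein, again with the unrelated control.

Neither rules out extra targets, and soluble protein would mop up a cross-reactive aptamer as well. I will therefore ask for a knockout line as the stronger test, and tell the group to keep both probes while I start the beads.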